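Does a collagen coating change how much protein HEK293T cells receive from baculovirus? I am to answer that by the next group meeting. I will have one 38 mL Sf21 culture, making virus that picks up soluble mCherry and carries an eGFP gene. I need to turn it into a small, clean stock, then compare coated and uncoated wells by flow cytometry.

My habit would be to filter last, but filtering this virus once it is concentrated severely cuts mCherry delivery. The eGFP titre hardly drops, so it would give me no warning. I therefore need red at 4–8 hours as well as green at 24 hours to judge the stock. I will use the 0.45 µm PVDF filter on the clarified, dilute supernatant only and keep everything aseptic afterwards. The pellet goes into 1 mL of ice-cold sterile PBS, and from there onto both sets of wells unfiltered.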